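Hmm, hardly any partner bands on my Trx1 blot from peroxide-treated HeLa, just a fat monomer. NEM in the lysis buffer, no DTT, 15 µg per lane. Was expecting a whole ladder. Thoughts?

A fat monomer is what I'd expect from endogenous or wild-type Trx1. Cys35 resolves the mixed disulfides almost as soon as Cys32 forms them, so very little is attached to partners at any moment. The big ladders usually come from a trapping mutant.

I'd express tagged C35S Trx1 for 24 to 48 hours, with C32S/C35S as the negative control. Pull down from 0.5 to 1 mg of lysate, elute without reductant, and run it with and without DTT. Real partners should be enriched with C35S and collapse on reduction. FLAG peptide elution helps keep antibody bands out of your ladder.

If you're already using C35S, or need the endogenous protein, check these in order:

- Blocking may be too late, because complexes resolve during washing and harvesting. Put cold PBS with 20 to 50 mM fresh NEM on the intact cells for 5 to 10 minutes, and keep it in the lysis buffer. If that fails, quench with 10% TCA and dissolve the washed pellet in SDS with NEM near pH 7.
- You may have missed the peak, since cells clear peroxide quickly. Try 100 and 500 µM, freshly diluted, for 1, 5 and 15 minutes alongside untreated cells. Use medium without serum or pyruvate, as the pyruvate in many DMEM formulations destroys peroxide.
- The signal may be too thinly spread at 15 µg. Load 40 to 50 µg on a 4 to 20% gel, wet transfer, and cover the monomer for a long exposure. Some antibodies see conjugates poorly, so try a second one or blot for the tag.

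The quickest check is to reprobe your membrane for Prx1 or Prx2. More disulfide-linked dimer than in untreated cells shows that the peroxide worked. Mostly monomer means either too little oxidation or hyperoxidation, which a Prx-SO2/3 antibody will distinguish. If the treatment worked, go straight to the mutant and pulldown.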